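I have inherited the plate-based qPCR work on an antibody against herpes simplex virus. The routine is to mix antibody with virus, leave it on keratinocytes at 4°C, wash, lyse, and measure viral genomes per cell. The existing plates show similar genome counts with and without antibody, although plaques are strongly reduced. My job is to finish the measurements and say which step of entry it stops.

My first impulse is to write "after attachment," but qPCR only counts whatever survived the wash. At 4°C that may be mostly virus tethered to heparan sulfate. Retention at 37°C could be halved without these plates showing it.

I need a warm plate. I'll preincubate virus for two hours at 37°C with buffer, neutralizing antibody or an isotype control, then split it among cold, warm and plaque assays. Warm wells get 20 minutes of virus, then 100 minutes in medium with the same treatment, before washing and lysis. I won't use protease stripping, since I want the total. Treated over control genomes per cell gives A.

Genomes cannot tell me who penetrated. For that I'll image parallel wells with separate capsid and envelope labels, taking the treated-to-control ratio of envelope-free capsid fractions as P. Then I'll compare A × P with relative infection.

This concern comes from thin cytomegalovirus evidence, so I'll test it here, with early samples to check for degradation. For now, I can report only that cold binding was unchanged.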